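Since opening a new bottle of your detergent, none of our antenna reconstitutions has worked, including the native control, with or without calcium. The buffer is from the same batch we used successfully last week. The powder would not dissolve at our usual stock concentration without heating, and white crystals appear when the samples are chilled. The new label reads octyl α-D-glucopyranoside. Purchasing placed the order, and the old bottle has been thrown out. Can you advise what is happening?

The new bottle is the wrong anomer for this application. Antenna reconstitutions use octyl β-D-glucopyranoside, which is almost certainly what you had before. The α form is much less soluble in water, which explains both the need for heating and the crystals. As it crystallizes on chilling, too little detergent remains to keep your peptides and pigment dispersed, so even the native control fails. Heating or adding more will not solve this.

To get running again:

1. Order n-octyl β-D-glucopyranoside, CAS 29836-26-8, in a high-purity grade with low α content. The two forms have the same molecular weight and nearly identical names, so put the CAS number and "no substitutions" on the request.

2. Ask purchasing for the previous and current order records, which should show what the old bottle was and where the change occurred. Send us those with a photo of the new label and lot number so that we can look into a replacement.

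3. Set the α bottle aside and discard all stocks and buffers containing it. Your detergent-free buffer should be fine.

4. Borrow some β form if you can while you wait. It should dissolve readily at 10% (w/v) at room temperature and stay clear overnight in the refrigerator.

5. Run the native control alone with your usual protocol before using any valuable samples. For LH1, look for the subunit band near 820 nm, followed by the usual red shift on dilution and chilling.

If the control still fails with the correct detergent, use fresh pigment and peptide aliquots, particularly if the current ones were exposed to the hot stock. Keep any failed reactions containing scarce peptide frozen, since you may be able to repurify it by your usual method, but plan on replacing the pigment.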